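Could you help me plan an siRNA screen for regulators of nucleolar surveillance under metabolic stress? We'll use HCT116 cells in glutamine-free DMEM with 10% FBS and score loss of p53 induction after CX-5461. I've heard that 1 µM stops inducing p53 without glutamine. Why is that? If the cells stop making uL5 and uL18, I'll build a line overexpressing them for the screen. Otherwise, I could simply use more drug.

The cause is only partly known. Both proteins are still made, though they aren't detected on MDM2, and the failure lies upstream of MDM2. At 1 µM, even pre-rRNA fails to fall, and nobody knows why.

Choose more drug, since 10 µM restores both the pre-rRNA fall and the p53 rise. Measure both in control wells after 8 hours, against glutamine-free vehicle. That p53 rise need not be nucleolar in origin, so test uL5 and uL18 siRNAs first. If they suppress it, run your surveillance screen at 10 µM.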